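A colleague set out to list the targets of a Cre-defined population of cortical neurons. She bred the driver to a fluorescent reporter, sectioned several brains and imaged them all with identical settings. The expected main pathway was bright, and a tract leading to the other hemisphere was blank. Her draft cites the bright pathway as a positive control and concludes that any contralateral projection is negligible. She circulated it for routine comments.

A transgenic reporter can be bright enough to show axons traveling together yet too faint to show them traveling alone. Her positive control therefore demonstrates only that dense pathways are detectable. An entire projection of fine, scattered fibers could be missing from the images, and it would be missing from every brain for the same reason. Inspecting the target in her existing slides would not resolve this, because the reporter labels local branches there too.

The conclusion needs a stronger label delivered to one side. She should proceed as follows.

1. Inject one hemisphere with a strongly expressing Cre-dependent AAV that differs in color from the reporter. With a red reporter, 200 nL of membrane-bound AAV2-CAG-Flex-ArchT-GFP is a reasonable start. Allow three to four weeks.
2. Make some injections large, and record each animal's outcome beside its injection size. Small injections may label too few crossing cells to be informative.
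3. Repeat in several source areas, since a projection can be obvious from one and inconsistent from another.
4. Image serial sections through the target as well as the tract, beginning with the region that mirrors the injection. Branches can be detectable even when the midline looks empty.
5. Establish that virus-labeled somata carry the reporter and lie only in the intended layer and hemisphere. Otherwise, the axons could belong to other cells.

Until then, "negligible" should become "No labeled axons were detected in this tract, although reporter labeling alone cannot exclude a projection." If the virus also reveals nothing, she should state the areas and injection sizes and consider independent single-axon tracing.

Her conclusion may survive. This failure is documented on a narrow basis, and the roles of expression level, membrane targeting and imaging have not been separated. Her maps of the cell bodies and main pathway remain useful either way.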